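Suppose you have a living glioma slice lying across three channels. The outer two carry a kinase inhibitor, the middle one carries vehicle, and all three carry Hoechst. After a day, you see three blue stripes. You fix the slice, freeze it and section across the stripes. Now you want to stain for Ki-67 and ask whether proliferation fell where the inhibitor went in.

Your first stop is the microscope. Photograph those sections dry, with no buffer, mountant or coverslip. Why? Because stripes that survived fixation can vanish on wetting, as Hoechst spreads to every nucleus. Even a quick look in buffer may be too late. Once you've saved the stripes, stain for Ki-67, line up the two pictures by tissue edges and holes, and read the lane positions from the dry one. We suspect leftover dye is responsible, though that's untested. You can check for spreading yourselves by photographing a spare section, wetting it and looking again.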